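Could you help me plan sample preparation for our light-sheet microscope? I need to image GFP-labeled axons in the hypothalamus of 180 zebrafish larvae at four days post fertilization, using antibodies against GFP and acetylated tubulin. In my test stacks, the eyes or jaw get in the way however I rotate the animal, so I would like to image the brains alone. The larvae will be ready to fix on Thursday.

Your larvae are still unfixed, so you can avoid roughly fifteen hours of hand dissection. Anesthetize them and, instead of paraformaldehyde, use 2% trichloroacetic acid in PBST (PBS with 1% Triton X-100) overnight at 4°C. Wash, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. When they start falling apart, wash with PBST and swirl gently in a dish to release intact brains. Both your stains suit this fixation, although some other antigens and bright-field detail suffer. Recovery has not been quantified, so try a small batch first.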